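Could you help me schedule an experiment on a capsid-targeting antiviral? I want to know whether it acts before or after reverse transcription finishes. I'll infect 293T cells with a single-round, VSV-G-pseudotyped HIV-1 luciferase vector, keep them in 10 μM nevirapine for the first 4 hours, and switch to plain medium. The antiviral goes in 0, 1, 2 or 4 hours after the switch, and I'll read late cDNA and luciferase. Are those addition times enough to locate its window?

Your addition times can only be interpreted once you know when synthesis resumes. In this system, cDNA synthesis remains suppressed after a 4-hour, 10 μM pulse is replaced with plain medium. An antiviral that still works at your last addition could therefore seem to act after reverse transcription when much of that process has yet to happen.

Start with a pilot that leaves out the capsid compound. Pulse two groups of infected cells, then give one a single medium exchange and the other several washes. Run a group that never sees nevirapine and another that stays in it, so that you have both normal and blocked synthesis for comparison. Measure late cDNA by qPCR in every group at removal and 2 and 4 hours afterward.

Read the restart from when copies begin to increase. Particles may decay during the hold, so a smaller final amount does not necessarily mean a late start.

Should recovery be weak, try extra washes, a lower concentration or a briefer hold, bearing in mind that their ability to speed the restart has yet to be demonstrated. Verify that a lower concentration still holds synthesis back sufficiently, since inhibition over the first 2 hours depends on dose and is stronger for late products than early ones.

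Why would suppression outlast a reversible drug? The answer isn't known. Off-target effects and cellular influences on the virus are only conjectures. Carryover deserves real attention, because your dose is about a hundredfold above the inhibition constant and a small remainder could still inhibit.

Let the pilot choose your protocol. With a prompt rise after both removal procedures, schedule the antiviral from the switch. With a prompt rise only after washing, wash every well. With neither, postpone the mapping, reduce the dose or duration, and run the pilot again.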